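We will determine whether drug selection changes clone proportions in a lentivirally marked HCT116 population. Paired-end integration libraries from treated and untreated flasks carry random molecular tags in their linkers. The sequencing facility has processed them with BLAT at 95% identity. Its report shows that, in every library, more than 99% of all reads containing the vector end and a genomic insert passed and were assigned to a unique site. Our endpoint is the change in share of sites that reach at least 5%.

The usual approach is to accept alignments at 95% identity, and its weakness is that it can remove an entire clone. When a flank differs from the reference, the reads from that site fail together, and the remaining clones are inflated. That situation calls for alignment without a whole-read cutoff, filtering on mapping quality and junction integrity, and validation against known clones.

Such a loss would leave a substantial body of rejected junction reads. Here fewer than 1% went unassigned in any library, which leaves no room for the filter to have hidden a site of the size we are studying. We will therefore use the existing alignments.

Positions within about seven bases will be merged after we confirm that site counts have leveled off at that window. Each site's share will be its number of distinct molecular tags divided by the sum over all sites. Tags will be the primary measure because shear lengths can saturate in large clones. We will apply identical settings to every flask and report treated minus untreated shares.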